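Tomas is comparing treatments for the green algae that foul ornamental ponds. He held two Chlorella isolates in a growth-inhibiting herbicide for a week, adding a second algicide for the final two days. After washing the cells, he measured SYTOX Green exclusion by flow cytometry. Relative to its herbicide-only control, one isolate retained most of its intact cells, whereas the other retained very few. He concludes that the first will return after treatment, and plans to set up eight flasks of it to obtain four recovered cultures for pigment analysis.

Tomas has measured membrane integrity, but both his conclusion and his plan depend on cell division. Arrested algae may stay intact without ever multiplying again, and a few competent cells of the other isolate may be enough to turn a flask green. The order of recovery could be the reverse of the order of staining. Whether that happens with these chemicals is unknown, so the review recommends the following steps.

1. Run a regrowth pilot with independent flasks for each isolate, dose and schedule, including herbicide-only controls. Adding the chemicals together counts as a different schedule from adding them in turn.
2. Record intact cells per millilitre at washout. A ratio to each isolate's own control hides any difference in how well those controls survived.
3. Wash the cells into fresh medium, set a deadline, and inspect weekly for rising cell numbers.
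4. Calculate p as flasks regrown divided by flasks treated, with an exact binomial interval. Compare the isolates on this figure, remembering that a handful of flasks gives only a rough estimate.
5. Choose the number of flasks n so that P[Binomial(n, p) ≥ 4] reaches the confidence required. If p were 0.5, his eight flasks would deliver four recoveries only about two times in three, and he would need twelve for 90% confidence. Repeat the calculation with a lower p from the interval.
6. Confirm that the controls regrow and that positive flasks grow again after subculture. Keep negative flasks for several more weeks, and report them as showing no regrowth by the last day checked, without calling them sterile.

The pilot matters most, because no calculation can rescue a recovery rate guessed from a stain. Until it is done, Tomas can say only that the first isolate retained a larger share of intact cells.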